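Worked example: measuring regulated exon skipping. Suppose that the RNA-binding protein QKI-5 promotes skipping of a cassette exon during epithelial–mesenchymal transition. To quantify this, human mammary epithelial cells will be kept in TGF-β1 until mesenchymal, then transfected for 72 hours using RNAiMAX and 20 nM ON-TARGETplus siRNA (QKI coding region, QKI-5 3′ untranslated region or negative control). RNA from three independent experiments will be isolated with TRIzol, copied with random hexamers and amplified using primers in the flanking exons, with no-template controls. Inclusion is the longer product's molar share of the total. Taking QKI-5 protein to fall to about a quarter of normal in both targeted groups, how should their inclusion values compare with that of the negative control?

A mesenchymal cell entering this experiment is using QKI-5 to favour skipping in newly made transcripts. Over the hours after transfection, it takes up siRNA and begins destroying QKI messages. Existing protein then decays, and previously spliced RNA is gradually replaced. For a message with a half-life of roughly several hours to a day, 72 hours allows substantial replacement. TRIzol then stops processing almost immediately.

The cell also encounters lipid and a foreign duplex, which could alter splicing through stress or unintended silencing. However, control cells receive the same delivery treatment, and chemically modified siRNA at 20 nM limits off-target activity. Sequence-specific effects remain possible, but two unrelated siRNAs would both have to shift this particular exon enough to mimic or cancel a 75% loss of its regulator. That is unlikely.

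The cell might also drift towards an epithelial state if TGF-β1 is withdrawn during transfection. Erasing the comparison would require nearly complete loss of QKI-dependent skipping in the controls. A brief medium change will not cause that, and continuing TGF-β1 through the 72 hours maintains the intended state.

Both targeted groups should therefore show higher inclusion than the negative control, with a greater molar share of the longer product. Their increases should be broadly similar, although the coding-region siRNA also depletes other QKI isoforms. The size of the increase cannot be calculated from the knockdown alone, but agreement between the two siRNAs would support the conclusion that QKI-5 promotes skipping.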